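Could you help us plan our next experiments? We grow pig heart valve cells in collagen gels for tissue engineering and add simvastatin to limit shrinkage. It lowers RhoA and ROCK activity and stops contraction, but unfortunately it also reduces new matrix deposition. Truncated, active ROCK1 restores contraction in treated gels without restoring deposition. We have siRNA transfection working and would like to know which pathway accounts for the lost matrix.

Start with ROCK2. RhoA activates both ROCK isoforms, and you have replaced only one. Restored contraction validates your ROCK1 construct while leaving any ROCK2-dependent process untested. I would proceed as follows.

1. Confirm that your cells express both isoforms and that simvastatin suppresses both. Otherwise, this explanation does not apply.
2. Give Y-27632 and H-1152 separately to statin-free gels. Reduced deposition with both would implicate ROCK.
3. Silence RhoA to see whether that mimics the statin, bearing in mind that RhoA has other effectors.
4. Put your main effort into separate ROCK1 and ROCK2 knockdowns. Verify that each spares the other, then measure contraction and deposition in matched gels. Divided roles would make contraction follow ROCK1 and deposition follow ROCK2. Silence both if neither matters alone.
5. If ROCK2 is implicated, test whether its active form restores deposition under simvastatin.

ROCK2 is only a candidate until you have these results. Pursue other statin effects if confirmed inhibition of both kinases spares deposition, or if supplying both fails to recover it.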